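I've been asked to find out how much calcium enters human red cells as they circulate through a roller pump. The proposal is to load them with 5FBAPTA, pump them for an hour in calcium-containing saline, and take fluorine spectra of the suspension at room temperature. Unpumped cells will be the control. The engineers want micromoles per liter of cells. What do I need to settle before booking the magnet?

Probe temperature comes first. If pumping lets calcium in, I should expect a broad resonance around 7.3 ppm that shows at 37 °C and is invisible at 20 °C. It probably belongs to calcium complex held on hemoglobin. In a warm lysate it is about half the size of the ordinary bound peak, so I'd discard a third of the calcium-dependent area by skipping it.

Could I just scale up a room-temperature result? That would assume cool, whole cells contain the same proportion, and I can't count on that.

So I need lysates. A calcium-free saline wash will cut down the 5.5 ppm signal from complex outside the cells, and freeze-thawing will give me about twice the signal-to-noise. I'll allow full relaxation and keep the baseline fit clear of the hump.

With areas F, B and P at 0, 5.9 and 7.3 ppm, I'll take chelated calcium as total chelator × (B + P)/(F + B + P), then divide by packed cell volume. A known spike of 5FBAPTA potassium salt gives the total. Without promising the engineers better accuracy from counting P, I'll book the probe at 37 °C and process pumped and unpumped cells alike.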